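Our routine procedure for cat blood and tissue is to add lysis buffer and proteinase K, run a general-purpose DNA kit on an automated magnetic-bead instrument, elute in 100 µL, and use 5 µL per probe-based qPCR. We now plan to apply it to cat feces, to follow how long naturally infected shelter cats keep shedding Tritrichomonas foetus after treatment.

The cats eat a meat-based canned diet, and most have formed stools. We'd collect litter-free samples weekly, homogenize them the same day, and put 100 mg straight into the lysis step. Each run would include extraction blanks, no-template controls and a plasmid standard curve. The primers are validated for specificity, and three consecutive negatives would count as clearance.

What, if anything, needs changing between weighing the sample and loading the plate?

Your routine works on blood and tissue because the target lyses readily and the washes remove what would interfere with the polymerase. The first should still hold, since T. foetus has no tough cyst wall and so shouldn't need bead beating. Same-day homogenization limits degradation and patchiness, and your blanks and validated primers address false positives.

The washes are less certain. Feces contain bile salts, pigments and complex polysaccharides that can travel with DNA through a general-purpose kit, and 100 mg is a heavy load whose solids can also hinder bead recovery. A meat diet reduces plant-derived inhibitors and litter-free collection avoids clay, but neither removes what the gut itself contributes. With 5 µL of eluate, each reaction receives the extract of 5 mg of stool.

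Would you notice a problem? The blanks and plasmid curve contain no feces, so they could look perfect while a sample fails. Treated cats with formed stools are likely to shed few organisms, so even partial inhibition could turn a positive into a negative. Requiring three negatives helps with intermittent shedding, but inhibition could persist in the same cat on the same diet week after week. You would then record clearance too early. Routinely diluting the eluate would ease inhibition, but would sacrifice the scarce copies you need to detect.

I would therefore change the extraction to a stool-specific chemistry, with inhibitor removal and pelleting of solids before bead binding, on your existing instrument if compatible. As a safeguard, spike a fixed, modest amount of unrelated DNA into every sample at lysis and compare its Cq with that of a spiked blank. Count a negative toward clearance only when the spike comes up within a preset limit, such as two cycles, and re-extract any sample that fails.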